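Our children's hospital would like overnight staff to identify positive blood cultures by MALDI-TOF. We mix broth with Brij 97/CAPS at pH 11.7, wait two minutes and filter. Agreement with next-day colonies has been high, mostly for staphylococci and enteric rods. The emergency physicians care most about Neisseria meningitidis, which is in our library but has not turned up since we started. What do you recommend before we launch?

Laboratories usually launch on overall agreement, but that says little about untested species. Meningococci often fail here, reportedly because the buffer lyses them and filtering discards the remains. Even thick-walled Cutibacterium acnes can disappear, so wall type offers no assurance.

Findings elsewhere conflict, so check each priority organism yourselves. Using a biosafety cabinet and meningococcal precautions, process seeded blood bottles alongside Escherichia coli, confirming that colonies identify. If misses recur, compare matched blood-free suspensions filtered after buffer or saline. Should only buffer fail, validate milder chemistry. Always subculture untreated broth, and never exclude meningococcus on a blank result.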